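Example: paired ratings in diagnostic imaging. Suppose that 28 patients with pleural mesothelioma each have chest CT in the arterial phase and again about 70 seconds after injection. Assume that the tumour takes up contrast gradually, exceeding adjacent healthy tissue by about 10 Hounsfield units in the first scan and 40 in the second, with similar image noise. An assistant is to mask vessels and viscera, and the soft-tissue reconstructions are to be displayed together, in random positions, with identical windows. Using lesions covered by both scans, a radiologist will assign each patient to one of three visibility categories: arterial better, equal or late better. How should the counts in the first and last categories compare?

Let's start with what reaches the radiologist's eye. We have the same lesion twice, with similar noise, standing out by 10 Hounsfield units in one image and 40 in the other. That is about four times the contrast-to-noise ratio, and identical windows preserve the advantage.

What else do our steps do? Besides enhancing the tumour, the injection brightens vessels and organs, revealing the phase, and dense early contrast can cause streaks. Masking removes most of those clues, and surviving streaks would mainly hamper the arterial image. The masks could themselves hide a tumour border, but they would have to do so selectively in the late images to reverse the result, and nothing here suggests that. Random placement takes care of any preference for one side of the screen.

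Could the reader's experience decide the outcome? An expert might find a faint lesion adequately visible in both scans and choose "equal" more often. However, each patient is compared with themselves by the same reader, so experience mainly shifts the threshold for a tie. It is very unlikely to make a quarter of the contrast look consistently better.

We should therefore expect "late better" to greatly outnumber "arterial better", probably taking most of the 28 patients, with some ties and few or no arterial preferences.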